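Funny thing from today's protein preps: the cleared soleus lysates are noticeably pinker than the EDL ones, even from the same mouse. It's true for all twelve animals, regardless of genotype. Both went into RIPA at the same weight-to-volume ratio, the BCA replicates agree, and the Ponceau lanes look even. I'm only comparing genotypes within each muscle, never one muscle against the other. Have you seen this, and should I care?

That's normal, and it won't affect your comparison. The pink is mostly myoglobin. Soleus is a postural muscle rich in oxidative type I and IIa fibres, which carry plenty of it, whereas mouse EDL is mostly fast IIb and IIx fibres with much less. Soleus also has a denser capillary supply, so a little trapped blood adds to the colour. Both myoglobin and haemoglobin are soluble, which is why they stay in the supernatant when you clear the lysate.

Seeing it in all twelve mice regardless of genotype is just what you'd expect, and it's a handy informal check that the soleus and EDL tubes haven't been swapped.

Haem proteins absorb a little at the wavelength used for the BCA assay, but the contribution is negligible at usual lysate dilutions and would be similar across samples of the same muscle. Your even Ponceau lanes confirm that loading is fine. You may notice a stronger band at about 17 kDa in the soleus lanes, which is the myoglobin itself.

There's no need to perfuse the mice or clean up the lysates. Keep normalising to total protein within each muscle and run your blots as planned.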